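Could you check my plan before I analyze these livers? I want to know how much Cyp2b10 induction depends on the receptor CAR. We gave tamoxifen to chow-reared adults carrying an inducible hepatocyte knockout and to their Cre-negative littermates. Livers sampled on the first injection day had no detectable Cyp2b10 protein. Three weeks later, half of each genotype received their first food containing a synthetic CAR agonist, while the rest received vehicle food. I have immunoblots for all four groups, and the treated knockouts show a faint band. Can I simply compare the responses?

The usual approach is to compare the responses directly, and its weakness is that it can count old expression as new. When a dietary ligand has switched a target on before its receptor is deleted, expression may linger for weeks and make the receptor look dispensable. Such experiments need the ligand withheld until deletion is complete.

Your mice, however, had no detectable Cyp2b10 when tamoxifen began, and they first ate the agonist three weeks later. There was no induced pool to carry over, so go ahead with your comparison.

1. Quantify the bands within the linear range and normalize them to total protein.
2. Within each genotype, subtract the vehicle mean from the agonist mean to obtain induction.
3. Calculate dependence as 1 − (knockout induction / control induction), with a confidence interval that treats each mouse as one replicate.
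4. Check how completely CAR was deleted.

If the faint band exceeds the knockout vehicle signal, read it as fresh induction. Hepatocytes that escaped deletion could produce it, so exclude those before proposing another receptor.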